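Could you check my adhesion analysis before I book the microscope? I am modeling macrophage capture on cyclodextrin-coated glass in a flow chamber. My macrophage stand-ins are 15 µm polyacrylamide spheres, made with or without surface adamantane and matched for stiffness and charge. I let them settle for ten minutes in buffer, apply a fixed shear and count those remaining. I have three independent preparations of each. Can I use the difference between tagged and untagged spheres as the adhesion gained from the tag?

Yes, that comparison suits your system. It becomes misleading with living macrophages grown in an adamantane sugar such as Ac4ManNAda. In RAW 264.7 cells, the labeling itself raises CD11b, CD86 and F-actin and makes the cells stickier before they meet any cyclodextrin. Free-tag and sugar controls are then needed to help distinguish that response from recognition.

Your spheres are polyacrylamide. They have no signaling, integrins or cytoskeleton, so there is nothing to activate, and you can proceed as planned.

Load both kinds at the same concentration onto glass from the same coating batch. Keep settling time, temperature, shear and rinse duration constant, and alternate the running order. Image the same fields before and after flow, then divide the final count by the starting count to obtain the retained fraction.

For each pair of preparations, subtract the untagged fraction from the tagged fraction. Report the mean difference with its uncertainty, treating preparations as your replicates. That is the adhesion gained from the tag at your chosen shear.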